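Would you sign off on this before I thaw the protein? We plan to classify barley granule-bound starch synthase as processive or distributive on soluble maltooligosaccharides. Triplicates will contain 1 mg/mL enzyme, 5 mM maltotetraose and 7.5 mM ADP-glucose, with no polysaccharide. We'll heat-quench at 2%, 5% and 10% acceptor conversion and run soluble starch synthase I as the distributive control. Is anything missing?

Running out of donor won't trouble you, as more than nine-tenths should remain at your last sample.

Your conclusion, though, is meant to cover a whole family of substrates, while the experiment visits only its smallest members. Where mechanism depends on size, stopping early keeps the products from ever entering the range in which it changes.

Nearly all your products will have five or six glucose units (DP5 and DP6), and on those this enzyme looks distributive. It will resemble your control, and you'll classify it accordingly. Given longer, it accumulates DP7 and then produces a shallow tail toward DP20. Activity roughly triples at DP8, and product profiles suggest modest processivity from there, although the cause isn't known.

Because the behavior switches with length, you need a long acceptor beside the short one. Add DP8, DP9 or DP10 at the same concentrations, sampling early and through about an hour. Don't substitute DP7, whose faster-reacting product can fake repeated transfers. For the short arm, I'd use maltotriose and follow it for up to six hours, stopping at donor depletion, so that its products cross the boundary. Measure relative rates for each length below saturation, build a distributive model from them, and compare both arms with it at equal glucose incorporation. Then report a mechanism for each length separately.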